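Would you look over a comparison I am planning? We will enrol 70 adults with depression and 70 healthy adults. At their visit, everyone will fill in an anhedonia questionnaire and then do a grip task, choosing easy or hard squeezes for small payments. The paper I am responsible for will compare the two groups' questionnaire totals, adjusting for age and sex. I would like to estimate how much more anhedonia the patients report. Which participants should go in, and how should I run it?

A hasty analysis that discarded everyone who always chose the hard squeeze would estimate the anhedonia difference in a selected part of your sample. It would lose precision, and it could shift the answer if those people differ in their symptoms.

The reason for looking at such participants arises when grip choices are being analysed. In some samples, depressed patients choose hard throughout about three times as often as controls, which makes the patient group seem more willing to work for low rewards. That pattern is inconsistent across labs, so anyone comparing choices should count these participants in their own data and run the comparison with and without them.

Your outcome is the questionnaire total, and your predictors are group, age and sex. Grip choices enter nowhere, and the questionnaire is completed before the task begins. The ordinary analysis therefore answers your question.

1. Include every eligible participant with a usable questionnaire, whatever they do with the grip device.
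2. Score the questionnaire by its manual, checking reversed items and applying a rule for missing answers that you have fixed in advance.
3. Report the number of usable questionnaires in each group, with the mean and standard deviation. Plot the totals to look for entry errors and marked skew.
4. Fit a linear regression of total score on group, age and sex. Use heteroscedasticity-robust standard errors, since patients' scores may be more spread out than controls' scores.
5. Inspect the residuals, and check that a straight line describes the age relationship reasonably well.
6. Report the group coefficient in questionnaire points with its 95% confidence interval, saying which direction means more anhedonia. Give the unadjusted difference alongside it.

Go ahead with all eligible participants who have a valid score, and make the adjusted group difference your main result.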